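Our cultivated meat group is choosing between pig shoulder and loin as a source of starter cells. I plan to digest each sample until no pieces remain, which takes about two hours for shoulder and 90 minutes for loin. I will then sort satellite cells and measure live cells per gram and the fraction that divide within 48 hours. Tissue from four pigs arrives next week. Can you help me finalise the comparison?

A quick comparison could reject shoulder as a poor source when its cells had merely suffered longer in the enzymes. Digestion itself activates p38 and JNK in muscle stem cells, compromising survival and growth, which are your two readouts. Cooling the finished suspension cannot reverse this.

Protect both tissues from the moment you cut them. Collect into 1 µM SB202190 and 0.25 µM SP600125, and use those levels for washes. Raise them to 10 µM and 2.5 µM for digestion, red cell lysis, staining, sorting and collection. Give each sample 20 minutes at 37 °C, let the pieces settle, and decant the freed cells into ice-cold buffer at the higher concentrations. Digest the residue in fresh solution for 20 minutes more, then pool and filter, even if pieces remain.

These conditions are borrowed from mouse muscle, so test a split pig sample against DMSO alone, using gates validated for pigs. Look for reduced phospho-HSP27 and phospho-c-JUN and improved viability. If too few cells emerge, find the shortest adequate time and apply it to both muscles.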